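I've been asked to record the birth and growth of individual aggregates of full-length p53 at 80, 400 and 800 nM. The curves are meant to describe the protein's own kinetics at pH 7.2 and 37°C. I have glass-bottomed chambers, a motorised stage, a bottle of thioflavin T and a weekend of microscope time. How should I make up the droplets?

To film growth, I must have the reporter there from the start. That makes it an ingredient of the reaction, and whatever binds the participants may change the outcome. I'm reminded of the calcium sensor that strengthens mutant engineered heart tissue, probably by easing calcium stress, and so hides part of the weakness under study.

My equivalent is the dye sitting on assembling protein. With dilute p53 the known effect is inhibition, already present at 10 µM. If I chose a comfortable excess over my highest protein concentration, I could pass off suppressed growth as native kinetics.

I want the smallest amount I can see by. I'll filter the stock, measure its concentration by absorbance, and start every droplet at 1 µM, which reveals single aggregates without significant disturbance. At the lowest protein concentration that aggregates, I'll also try 0 and 0.5 µM, equalising dye at the endpoint. I'll keep the lowest dose that supports live detection and matches growth without dye.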